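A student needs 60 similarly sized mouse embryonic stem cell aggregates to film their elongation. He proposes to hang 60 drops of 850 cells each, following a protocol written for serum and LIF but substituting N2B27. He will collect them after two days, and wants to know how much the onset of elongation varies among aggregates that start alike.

**What will he have at collection?**

He will have well over 60 aggregates, smaller and less alike than he intends. A drop gives a single aggregate with serum and LIF, but several unequal ones with N2B27. Variation in timing would therefore be mixed up with variation in starting size.

**How could he tell what his drops contain?**

He should photograph about ten before disturbing them at 48 hours, then count and measure the aggregates, small ones included. If the mean were five, he could expect 60 × 5 × the fraction recovered, averaging at most 850/5 = 170 starting cells. That average would not describe each aggregate.

**What setup best suits his question?**

Non-adherent, round-bottomed 96-well plates are the best bet, since each well produces one aggregate. Equal seeding should give similar sizes, but an advantage over comparably seeded drops is not established, so he must measure diameters. He should seed 60 wells plus spares at about 300 cells, supply CHIR99021 from 48 to 72 hours, and film each aggregate separately.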